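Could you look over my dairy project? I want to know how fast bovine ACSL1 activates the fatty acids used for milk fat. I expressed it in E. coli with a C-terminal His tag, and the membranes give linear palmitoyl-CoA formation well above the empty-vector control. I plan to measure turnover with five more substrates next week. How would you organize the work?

Reclone first. A short C-terminal tag can make human ACSL6 about ten times less active than an N-terminal tag does, while rates stay linear. Encode the start codon, His6, a linker and full-length ACSL1, then stop immediately.

Express this, your current construct and untagged enzyme separately. Subtract empty-vector rates, divide by enzyme measured with one anti-ACSL1 antibody, and fit Vmax and Km. Findings elsewhere are mixed, so this comparison checks whether your bovine enzyme suffers. Trust the untagged values if they differ, even if published C-terminal fusions match your original.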